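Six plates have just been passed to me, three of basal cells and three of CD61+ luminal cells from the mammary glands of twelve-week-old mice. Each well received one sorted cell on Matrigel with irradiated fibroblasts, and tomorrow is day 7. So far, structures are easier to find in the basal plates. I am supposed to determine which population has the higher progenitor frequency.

The wells that look empty will decide this. Luminal clones tend to be small, so by eye I could miss around half of the productive ones while catching most basal clones. That alone could create a basal advantage. I need to test each well for colony-forming cells.

1. Tomorrow I will note which wells show structures, leaving everything unfixed.
2. I will collect all wells individually, blanks included. Each gets 5 mg/ml dispase at 37°C for 60–90 minutes, followed by 0.25% trypsin/EDTA for 3–4 minutes and pipetting.
3. Each suspension goes into adherent culture with irradiated fibroblasts in mammary colony medium with serum and EGF. I need 10 µM Y-27632 and 5% oxygen, or I will underdetect basal colony formers. Tiny and unseen clones go in whole. Big ones get a recorded dilution.
4. After 6–7 days I will count epithelial colonies. Any colony makes its source well positive.
5. Positive wells over assayed wells gives frequency. Colonies over fraction plated gives each clone's output. I will show outputs separately, as medians and distributions, since they can range over orders of magnitude.

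Then I will tabulate appearance against colony result for each population. One colony might just be a founder that never divided, so I will also see whether the answer survives requiring several.

If feeders run short, I can draw random wells from both appearance classes and use v × a + (1 − v) × b. Here v is the fraction with structures, a is their positive rate, and b is the positive rate among blanks. Simply doubling the luminal count will not do, because that rough factor rests on limited evidence from one culture system.

My write-up must say that culture can awaken latent potential. Pre-existing activity would need a colony assay on freshly sorted cells, and any claim about stem cells would need transplants. If replating falls through, I can report only how often visible organoids formed.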